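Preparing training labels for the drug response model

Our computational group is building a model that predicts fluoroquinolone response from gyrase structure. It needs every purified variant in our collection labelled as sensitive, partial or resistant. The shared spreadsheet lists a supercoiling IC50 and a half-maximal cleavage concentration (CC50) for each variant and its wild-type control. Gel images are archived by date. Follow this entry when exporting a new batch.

1. Mark normal-looking rows "undetermined" initially. Resistant variants can retain their IC50 and show a lower CC50 while cleavage collapses, so these columns could teach the model false labels.
2. Retrieve matched, saturating titrations of comparably active enzymes. Calculate plateau minus drug-free cleavage, as a percentage of input DNA, because this measures drug-induced damage.
3. Divide by the wild-type value. Label preserved height and potency "sensitive", severalfold height losses or markedly higher CC50 values "resistant", and smaller losses "partial".
4. Export the ratio too, because no cutoff is validated.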